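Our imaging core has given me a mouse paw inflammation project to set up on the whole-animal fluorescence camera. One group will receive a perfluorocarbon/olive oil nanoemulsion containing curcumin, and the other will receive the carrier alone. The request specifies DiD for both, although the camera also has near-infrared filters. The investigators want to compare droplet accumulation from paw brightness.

The camera will inherit any brightness difference already in the syringes. With DiD I should expect one, since curcumin in the same droplets lowers its fluorescence even though curcumin absorbs far away, in the blue. Better filters cannot fix that, and treated paws could seem to collect less carrier. DiR, despite its similar structure, appears to keep its brightness, so it is my first candidate.

Before booking animals, I'll make a curcumin emulsion and a drug-free partner for each dye, matching oil, cosolvent and processing. I'll resuspend them and image triplicate wells in a black plate, undiluted and halved with water down to 1:16. Exposure and gain will stay constant within each pair, with filters near 644/665 nm for DiD and 750/780 nm for DiR.

Dividing blank-subtracted loaded signal by blank-subtracted control signal gives my test at each dilution. I want 1, within the spread of independent preparations, and otherwise I need separate calibrations. The dye ranking is thinly documented and may shift in tissue, so I'll cross-check excised paws by fluorine NMR.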